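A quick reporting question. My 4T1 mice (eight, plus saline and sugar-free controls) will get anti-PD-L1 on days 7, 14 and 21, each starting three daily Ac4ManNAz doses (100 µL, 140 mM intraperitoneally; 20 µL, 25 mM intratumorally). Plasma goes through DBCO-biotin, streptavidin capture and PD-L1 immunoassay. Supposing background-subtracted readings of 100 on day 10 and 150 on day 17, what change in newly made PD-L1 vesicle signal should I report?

Your two samples are well matched in timing, since each comes three days after antibody and one day after the last sugar dose. The main question is whether label from the first round inflates the second reading.

To explain the whole rise, the first round would have to contribute 50 units on day 17, half its day 10 signal. Circulating vesicles generally clear within minutes to hours, so the original ones will be gone. Labelled glycans remaining in cells could supply later vesicles, but turnover and tumour cell division dilute them. With a rough half-life of one to two days, about 1 to 10 units would remain after a week. That could trim the increase but is unlikely to erase it, and a bleed just before dosing on day 14 would check this.

Therapeutic antibody could also mask PD-L1 if it competes with your detection antibody. Matched timing should make that broadly similar on both days, and any drug accumulation would tend to understate the rise. Adding drug to labelled plasma from the saline group would show whether it matters.

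I would report a 50% increase, or 1.5-fold, in background-subtracted, newly labelled PD-L1 vesicle signal from day 10 to day 17, using each mouse's paired readings and provided both fall in the assay's linear range. Put the saline group's change and the tumour volumes beside it, because a week of tumour growth could readily produce that rise. On its own, it does not show that treatment increased vesicle release per cell.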